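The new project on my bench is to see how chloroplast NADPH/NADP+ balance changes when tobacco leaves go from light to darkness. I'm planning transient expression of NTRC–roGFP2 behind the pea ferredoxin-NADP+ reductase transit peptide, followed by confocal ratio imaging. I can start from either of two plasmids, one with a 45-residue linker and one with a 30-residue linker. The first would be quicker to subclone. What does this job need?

Above all, it needs sensor in the chloroplasts, and that rules out the quicker route. Bench experience is that the 45-residue version fails to accumulate there with this transit peptide, even though it expresses in the cytosol. Failed import is the likely reason, although poor expression or degradation could also explain it in leaves. The 30-residue version gets there and has essentially the same NADPH response in vitro, so I'm giving up only a little cloning time.

My construct will run from the transit peptide through NTRC, with both catalytic domains, to the 30-residue Gly/Ser/Ala linker and roGFP2. My first images will be overlays with chlorophyll fluorescence.

Then I'll calibrate the 405/488 nm ratio within the chloroplasts, using dithiothreitol and peroxide for the extremes. Those responses won't prove NADPH sensing, so I need a matching inactive control with the four active-site cysteines changed to serines. Leaves kept in the light will provide time-matched readings.

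I'll subclone from the 30-residue plasmid and start the darkness experiments once the overlay confirms the location.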